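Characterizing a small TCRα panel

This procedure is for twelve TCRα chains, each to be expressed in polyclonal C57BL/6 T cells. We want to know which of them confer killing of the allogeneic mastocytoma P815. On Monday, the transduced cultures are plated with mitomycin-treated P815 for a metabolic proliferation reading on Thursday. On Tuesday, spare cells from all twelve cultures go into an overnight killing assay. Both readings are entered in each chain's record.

Run this procedure as scheduled, with tumor as the only stimulator.

Trouble arises when proliferation against P815 decides which chains get a killing test. Used that way, the metabolic assay discards about half of the killers, and you need parallel wells with splenocytes of the tumor's MHC haplotype, advancing chains that pass either assay. Here, all twelve chains enter the killing assay before proliferation is even read. None can be lost at that step, so splenocytes would rescue nothing.

1. Prepare untransduced and vector-only T cells alongside the panel. Polyclonal T cells already respond to foreign MHC, and these controls show how much activity exists without an added chain.
2. Treat P815 with 50 µg/mL mitomycin C for 60 minutes at 37°C, then wash. The drug stops tumor division, and washing keeps it away from the T cells.
3. Plate 50,000 treated tumor cells with 100,000 T cells in 200 µL in flat-bottom wells. Include T cells alone to give each culture its own background.
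4. Read the metabolic signal at 72 hours. Record a response when it significantly exceeds that background and the responses of both control populations to P815.
5. On Tuesday, mix 600,000 T cells from each culture with 300,000 untreated, fluorescently labeled P815 cells in 2 mL. The label distinguishes targets from T cells. Set up matching wells with the syngeneic tumor EL4 to reveal indiscriminate killing.
6. After 24 hours, count dead targets using 75 µM propidium iodide. This measures the property you want directly.
7. Enter both readings, and base the verdict on step 6, since a killer can have a negative proliferation well. Keep every chain that kills P815 above the untransduced and vector-only controls and spares EL4.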